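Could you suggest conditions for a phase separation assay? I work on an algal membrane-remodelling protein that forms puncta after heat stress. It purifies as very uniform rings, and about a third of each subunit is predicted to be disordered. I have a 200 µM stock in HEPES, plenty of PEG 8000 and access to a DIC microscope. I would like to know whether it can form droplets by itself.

Take the rings apart before they meet PEG and salt. Assembly can tie up the flexible regions needed for condensation, so crowding your stock may just clump the rings and give a false negative.

Titrate urea, following size by light scattering and folding by circular dichroism. Choose the lowest concentration that dissociates the rings while sparing the core, since urea also weakens condensation. If the core unfolds first, this route is unsuitable.

Suppose you need 3 M. Premix 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, with both solutions in 20 mM HEPES, pH 7.6. The urea in the second solution matters, because without it you would drop to 2 M and rings could reform. These amounts come from one protein, so trust your own titration.

Image after fifteen minutes at room temperature, alongside protein in buffer, in urea alone, and in PEG with salt. If possible, also test an assembly-defective mutant. Its forming droplets without urea would point to disassembly, rather than denaturation, as the cause.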